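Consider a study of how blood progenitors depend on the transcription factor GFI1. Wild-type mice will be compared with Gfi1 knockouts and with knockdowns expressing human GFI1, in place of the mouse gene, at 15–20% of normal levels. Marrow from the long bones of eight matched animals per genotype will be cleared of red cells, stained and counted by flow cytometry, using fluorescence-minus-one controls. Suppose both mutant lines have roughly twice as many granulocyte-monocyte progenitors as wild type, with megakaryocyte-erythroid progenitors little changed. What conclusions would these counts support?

The knockdown differs from wild type in two ways, since its GFI1 is both scarce and human. Could the change of species explain the extra progenitors? For that, the human protein would have to substitute poorly for the mouse protein or acquire a new activity. However, the SNAG repressor domain and DNA-binding zinc fingers are highly conserved. More tellingly, the knockout contains no human sequence and shows the same expansion. Any modest inefficiency of the human protein would simply deepen the shortage of GFI1 activity, and a new activity that happened to mimic deletion is an unnecessary explanation.

The counts therefore support the conclusion that GFI1 normally limits the size of the granulocyte-monocyte progenitor pool, and that a low residual level is insufficient to do so. The nearly unchanged megakaryocyte-erythroid progenitors indicate a lineage-selective effect. The accumulation fits the known role of GFI1 in granulocyte maturation, and differentiation and proliferation assays would be the next step in explaining how it arises.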